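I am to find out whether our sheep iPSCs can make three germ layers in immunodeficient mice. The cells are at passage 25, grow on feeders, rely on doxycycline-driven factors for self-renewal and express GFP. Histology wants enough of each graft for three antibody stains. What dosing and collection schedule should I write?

These grafts will be grown under a stimulus that I will presumably take away before collecting them. A mass can look established while still needing whatever drove its growth, and then it dwindles once the drive is gone.

That is probably why comparable pig grafts can halve in width within a week off doxycycline. Sheep may differ, but if they don't, early or prolonged withdrawal would leave little to stain, and I would mistake lost tissue for limited potency.

I will therefore withdraw by size and collect soon afterwards. The mice get 2 mg/mL doxycycline in their water until tumors approach 10 mm, welfare permitting, with the pig figure of seven weeks as a rough booking. Daily measurements on plain water should reveal any regression. I will collect after one week, when pig grafts can already show all three lineages, or earlier if a tumor reaches 5 mm or half its starting width.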